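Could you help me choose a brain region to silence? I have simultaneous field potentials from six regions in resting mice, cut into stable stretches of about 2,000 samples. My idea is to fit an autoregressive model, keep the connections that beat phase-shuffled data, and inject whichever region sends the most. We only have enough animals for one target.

Before ranking regions, cross-check your network with partial mutual information on mixed embedding (PMIME). For each region, it keeps adding the past values most informative about its future until gains become insignificant. Contributing channels count as drivers.

A few nonlinear couplings can give linear models false links everywhere, which survive phase shuffling and could manufacture your hub. If your network is much denser and very different, rank using PMIME, unless coupling may be band-specific, where PMIME also fails. In that case, postpone choosing. Findings vary between labs, so try both on simulated, known wiring first.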